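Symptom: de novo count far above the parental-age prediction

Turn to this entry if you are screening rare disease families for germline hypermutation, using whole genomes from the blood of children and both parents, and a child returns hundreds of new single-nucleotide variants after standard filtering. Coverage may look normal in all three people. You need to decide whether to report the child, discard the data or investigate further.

Cause to check first: somatic allele loss in a parent's blood. When most blood cells lose the transmitted allele across a region, inherited variants there are called as new. This is rare overall, but in rare disease trios at about 35× called with Platypus, expect it to explain roughly half of extreme outliers. Most of the rest are true hypermutation, so discarding every high count is also a mistake. With another caller, run the check without assuming that proportion.

Action:

1. Plot each outlier's calls by position and look for a cluster on one chromosome.
2. Within any cluster, calculate each parent's ratio of heterozygous to homozygous genotypes. Look for a drop in one parent, with low-level alternate reads at the called sites.
3. Where cluster and drop coincide, treat the calls as probably inherited and exclude the trio.
4. Inspect reads and data quality in the remaining outliers, and remove poor-quality trios.
5. Refit the parental-age model, since the removed trios can hide a few real outliers. Report the children who are high outliers in the new fit.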